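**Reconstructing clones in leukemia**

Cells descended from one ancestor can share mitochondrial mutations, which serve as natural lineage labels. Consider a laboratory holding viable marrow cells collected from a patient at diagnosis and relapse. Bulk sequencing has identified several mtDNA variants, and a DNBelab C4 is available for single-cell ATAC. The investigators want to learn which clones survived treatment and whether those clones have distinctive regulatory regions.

Clone assignment depends on mitochondrial depth, because a thinly covered cell can appear to lack a variant it carries. Isolating nuclei discards most mtDNA, so whole cells are required, and their fixative is the critical choice.

On C4, use cold methanol. Formaldehyde, customary on 10x, gives a severalfold smaller mitochondrial share here and weaker transcription start site (TSS) enrichment. Protein–DNA crosslinks may impede the polymerase inside droplets, whereas methanol forms none. Replace formaldehyde before titrating it or buying more reads.

Perform all spins for 5 minutes at 4°C.

1. Suspend washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice.
2. Centrifuge at 300 × g, resuspend gently in 1 mL of cold PBS, and centrifuge again.
3. Incubate for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Exclude Tween-20 and digitonin.
4. Wash three times at 400 × g, using 1 mL of the same buffer at pH 7.4 without NP-40.
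5. Take up in PBS with 1% BSA, count with DAPI, and tagment.

Because the supporting evidence is slim, begin with a pilot. A human–mouse mixture should show less than about 1% mitochondrial contamination, and aggregate peaks should resemble those of nuclei sequenced to similar depth. Align to a reference with nuclear mtDNA copies masked, inspect TSS enrichment, and calculate:

Mapped pairs per cell = target depth × 16,569 / (mtDNA fraction × usable bases per pair × nonduplicate fraction).

The budget must also leave several thousand unique nuclear fragments per cell. Finally, group cells by shared variants and compare clone frequencies and accessibility between visits. Any very rare variant defining a clone needs confirmation by an assay more sensitive than Sanger sequencing.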